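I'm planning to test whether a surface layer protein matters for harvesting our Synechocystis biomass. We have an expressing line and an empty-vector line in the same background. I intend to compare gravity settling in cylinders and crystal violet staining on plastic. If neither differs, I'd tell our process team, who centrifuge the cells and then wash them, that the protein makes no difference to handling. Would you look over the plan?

Add a measurement of how pellets come apart before you send that message. Your two tests can both be negative while centrifuged cells behave differently. That happens in a strain of Photobacterium damselae, where either of two adhesins makes pellets slower to disperse. Whether a cyanobacterial surface layer protein does anything similar is an open question, but your process makes pellets, so it is worth answering.

First, take both lines in late exponential growth and bring them to OD600 0.5 with growth medium. If you normally read at 730 or 750 nm to avoid pigment absorbance, use that wavelength throughout.

Second, put 5 mL portions into identical 15 mL tubes and spin for 5 minutes at 3,220 g and 4 °C. Keep the supernatant over each pellet and handle the tubes gently.

Third, roll the lines side by side at room temperature and 33 rpm. Take three supernatant readings at each of 0, 30, 45, 60, 90 and 120 minutes. These settings come from Photobacterium, so pilot them with your control. Should its pellet vanish straight away or stay put, try other spins and sampling times until you get a gradual climb.

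Fourth, finish by resuspending everything and comparing total optical densities. A line that grew less or lysed could look slow merely because it has fewer cells. Track down any mismatch, including unbroken clumps, before going further.

Fifth, do the whole experiment independently at least three times. You can compare areas under the curves by one-way ANOVA, with Tukey's test if you include several lines.

If the curves climb gradually and alike, confirm that the protein is displayed on the cells, then tell the team you detected no effect under these conditions. If the expressing line consistently lags, tell them it has greater resistance to dispersal, without attributing that to cells binding each other, and have them test their wash step with that line.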